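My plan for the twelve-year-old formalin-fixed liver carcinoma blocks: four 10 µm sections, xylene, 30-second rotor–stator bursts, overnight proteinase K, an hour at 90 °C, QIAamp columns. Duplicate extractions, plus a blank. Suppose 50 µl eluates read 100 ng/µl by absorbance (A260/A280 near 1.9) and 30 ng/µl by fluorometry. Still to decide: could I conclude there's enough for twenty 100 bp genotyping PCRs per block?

I first need to choose between the readings. Absorbance counts RNA, single-stranded DNA and small fragments, so a threefold gap is unsurprising for fixed liver heated to 90 °C without RNase. I would budget from fluorometry, which gives 1.5 µg in 50 µl. Twenty reactions at 30 ng each use only 20 µl.

My real concern is how much will amplify after fixation and twelve years of storage, since fluorometry also counts damaged duplex DNA. Thirty nanograms represents roughly 9,000 haploid genomes. Even if only 1% to 10% offered an intact target, I would have about 90 to 900 copies per reaction. Allele dropout becomes serious around ten copies, which would require an amplifiable fraction near 0.1%. A badly overfixed or acid-damaged block could be that poor, but I would not expect it with a 100 bp target after overnight digestion and crosslink reversal.

So yes, I would conclude that there is enough for twenty short genotyping PCRs per block, using about 1 µl each and leaving 30 µl from one eluate, with the duplicate in reserve. I would run one assay per block first to identify any unusually damaged specimen.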